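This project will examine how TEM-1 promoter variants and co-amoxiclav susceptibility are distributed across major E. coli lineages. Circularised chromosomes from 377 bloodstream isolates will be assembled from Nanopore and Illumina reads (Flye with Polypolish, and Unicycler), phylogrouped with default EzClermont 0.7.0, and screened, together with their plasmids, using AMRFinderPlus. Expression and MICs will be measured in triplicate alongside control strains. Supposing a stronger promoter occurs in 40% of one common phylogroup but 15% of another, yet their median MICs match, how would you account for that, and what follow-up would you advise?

I'll follow an isolate first to its lineage label. EzClermont reads a few markers, so a lost marker or altered primer site can misplace it. Closed, polished chromosomes remove most technical causes, and I'd roughly expect errors of a few percent in common phylogroups. Such mixing usually shrinks a contrast. Creating a 25-point difference would take substantial misassignment tied to promoter type, so I would trust the comparison.

Next I follow the promoter to the enzyme. Its output is multiplied by gene dosage, and an assembly can leave that information behind by collapsing tandem repeats and representing a multicopy plasmid once. The resulting TEM-1 reaches the periplasm, where clavulanate inactivates some and the remainder destroys incoming amoxicillin. Dosage, permeability and other beta-lactamases could therefore offset a promoter difference, but I don't yet need compensation to explain anything.

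That is because the last step discards so much. MICs are rounded to twofold steps, and the median ignores how high the upper tail goes. Strong promoters are a minority in both groups. Even if every carrier had a higher MIC than every non-carrier, the medians would fall at about the 83rd and 59th percentiles of the non-carriers, which can share a dilution. With overlapping distributions, a tie is easier still.

I would read this as a real difference in promoter frequency that the median is too coarse to reflect, fully compatible with the promoter raising MIC. I'd compare whole MIC distributions and proportions above the breakpoint, then carriers against non-carriers within each phylogroup. I'd model expression and interval-censored MIC against promoter, read-depth copy number, other beta-lactamases including OXA-1, ampC promoter changes and sequence type, since one expanded clone could supply the excess. If a lineage effect remains, I'd test it by putting the same single-copy promoter and TEM-1 constructs into several backgrounds from each group.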